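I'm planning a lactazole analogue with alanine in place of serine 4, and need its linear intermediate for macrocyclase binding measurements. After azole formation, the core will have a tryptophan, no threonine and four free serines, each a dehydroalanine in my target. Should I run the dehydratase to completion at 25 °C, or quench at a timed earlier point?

Taking a reaction as far as it goes can cost yield when a slower, unwanted reaction follows the wanted ones. The native lactazole precursor behaves that way. Even with its azoles installed, it loses water from all five free serines when macrocyclase is withheld, and later closes to Dha4-lactazole, 18 Da light. Adding those two enzymes together after the azoles leaves it 18 Da heavy instead.

Overshooting requires a spare site, however, and your alanine has replaced it. You want every remaining core serine converted, so an early quench would only leave unfinished material. Run to completion, and collect the intermediate that has lost four waters, about 72 Da.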